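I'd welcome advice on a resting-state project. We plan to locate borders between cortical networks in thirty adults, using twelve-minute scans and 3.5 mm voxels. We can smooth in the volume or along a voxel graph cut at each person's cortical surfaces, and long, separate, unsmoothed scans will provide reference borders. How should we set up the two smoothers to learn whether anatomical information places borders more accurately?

Your options differ in strength as well as in the information they use. When a readout is sensitive to an accompanying difference like that, it can signal success with the supposed cause absent. Biochemists see this when detecting proteins by the slowed tumbling of a fluorescent probe. Nucleic acids in the extract also raise the reading, probably through viscosity, so they calibrate in equivalently treated extract lacking the target.

You need a comparable blank, with the same averaging and no anatomy. Equal widths won't supply it, even if you verify them, because a cut graph at your resolution reaches fewer voxels. I suspect that border accuracy penalises blurring, in which case the graph would look wiser merely for being gentler.

Match the smoothers on noise reduction. Try 3, 6, 9 and 12 mm for each, and feed them repeated volumes of unit-variance white noise on every subject's grid. In grey matter, 1/output variance gives the effective number of voxels averaged. Add narrower Gaussians that match the graph's median values, and check residual variance in the real scans, whose noise is spatially correlated. Plot border error against that number, with unsmoothed data as the baseline, and attribute to anatomy only the advantage remaining between matched pairs.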